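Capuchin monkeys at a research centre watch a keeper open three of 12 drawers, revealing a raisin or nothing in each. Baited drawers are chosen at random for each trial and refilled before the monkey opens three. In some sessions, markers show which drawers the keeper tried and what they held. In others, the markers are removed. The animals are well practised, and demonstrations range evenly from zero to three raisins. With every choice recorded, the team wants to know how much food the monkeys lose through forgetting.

An animal can reopen an empty drawer either because it has forgotten that drawer or because it remembers and repeats it. Some adult humans turn to wholesale repetition when a demonstration is hidden. Whether these monkeys do so must be checked from their choices.

Suppose the keeper finds h raisins and exposes 3−h empty drawers. Let M count demonstrated raisins omitted and F count empty drawers repeated.

An exact copier has M = 0 and F = 3−h. An animal remembering only the raisins also has M = 0, and spreads 3−h guesses over 12−h drawers, so its expected F is (3−h)²/(12−h). At h = 1, these values of F are 2 and 4/11. Thus a colony with two copiers for every nine flawless foragers has the same mean as one in which everybody forgets every empty drawer. Averaging cannot separate them.

Whole sets of choices can. The guesser has C(12−h, 3−h) equally likely combinations, only one of which completes the keeper's set. At h = 1, it matches once in 55 trials, while the copier always matches.

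It follows that we should count exact matches for each animal in each condition, dropping h = 3, where matching is optimal. Likewise, we count complete avoidance, dropping h = 0. We classify an animal when either pattern fills at least half its eligible trials, test other thresholds, and compare prevalence with and without markers. Plotting individual M and F against h provides a check, since copying errors vanish at h = 3 and forgotten raisins do not.

To price the errors, let an undemonstrated drawer pay with probability p. Trading a known raisin for such a drawer costs 1−p, and trading such a drawer for a known empty costs p. Expected loss is therefore (1−p)M + pF.

We report the condition difference with and without habitual copiers. If little remains without them, the loss is concentrated in animals that retained every location. This split is descriptive, because removing markers can affect who copies, and only separate probes can show whether copiers also remembered the contents.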